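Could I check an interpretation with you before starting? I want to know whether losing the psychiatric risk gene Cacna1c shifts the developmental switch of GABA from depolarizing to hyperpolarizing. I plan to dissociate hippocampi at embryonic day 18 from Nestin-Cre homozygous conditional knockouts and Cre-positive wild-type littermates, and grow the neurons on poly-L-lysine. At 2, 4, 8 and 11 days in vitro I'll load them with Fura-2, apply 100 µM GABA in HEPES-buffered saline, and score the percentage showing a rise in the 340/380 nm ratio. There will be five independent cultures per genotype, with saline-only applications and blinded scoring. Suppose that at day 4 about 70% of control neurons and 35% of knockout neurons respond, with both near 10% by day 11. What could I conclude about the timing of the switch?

The thing that stops me is that Cacna1c encodes Cav1.2, the main L-type calcium channel in these neurons. Fura-2 only sees GABA's depolarization because that depolarization opens voltage-gated calcium channels, and L-type channels carry much of the signal. So you have deleted part of your detector in just one group.

Could that be big enough to matter? Cav1.3 and other channels remain, so I would expect some response to survive. But GABA gives a modest depolarization, and you are scoring whether each cell crosses a threshold. Smaller transients could easily take you from 70% to 35% with no change in chloride at all. That also pushes in exactly the direction that would look like an earlier switch.

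Does day 11 help? Not really, because both groups would fall to the floor once GABA stopped depolarizing them, whatever their channel complement. Saline applications, blinding and five cultures make the difference believable, but cannot tell you its cause.

So you could conclude that fewer knockout neurons give a GABA-evoked calcium rise at day 4, but you could not say that the switch comes earlier. It might really move, since calcium signalling can influence KCC2 expression, but this assay cannot separate the two explanations.

I would make gramicidin perforated-patch recording the main test, because it leaves intracellular chloride intact. Measure the GABA-A reversal potential and resting potential in both genotypes at your four ages. An earlier negative shift in reversal potential, to below rest, would support an earlier switch, while matching curves would point to the calcium readout. Adding graded KCl pulses to the imaging would help show the loss of sensitivity, though a normal response to strong KCl would not clear the assay, as it recruits channels that GABA barely opens.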